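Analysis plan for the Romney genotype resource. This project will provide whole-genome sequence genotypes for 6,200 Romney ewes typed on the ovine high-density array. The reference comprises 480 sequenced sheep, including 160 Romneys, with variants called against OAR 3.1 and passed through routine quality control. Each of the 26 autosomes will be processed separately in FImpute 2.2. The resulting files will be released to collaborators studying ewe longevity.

Because a short stretch rich in sequence variants but poor in array markers can abort an entire chromosome, both will be tallied beforehand per 1-Mb window and compared with chromosome medians. Chromosome 10 at 70–74 Mb will be deleted from reference, target and map files, with indices renumbered, and reported as untested. Evidence for that failure is limited, so our tallies will check the region's density. Other outlying blocks will be excluded only if they stop a run. Those retained will carry warnings, since they may impute poorly despite normal completion.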